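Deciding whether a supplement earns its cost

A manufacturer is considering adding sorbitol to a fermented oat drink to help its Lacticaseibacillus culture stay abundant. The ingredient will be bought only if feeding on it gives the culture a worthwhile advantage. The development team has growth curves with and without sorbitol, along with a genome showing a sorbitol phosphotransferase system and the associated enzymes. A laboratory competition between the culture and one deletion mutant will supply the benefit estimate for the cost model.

Base the estimate on an in-frame deletion of the first pathway-specific enzyme that has no likely substitute, and measure sorbitol sensitivity separately. Sorbitol-6-phosphate dehydrogenase is the candidate, but check for a second copy. A transporter mutant may keep feeding through another phosphotransferase system, leading the company to reject a useful ingredient. An inhibited enzyme mutant could instead justify a wasteful purchase. Neither bias is certain in an untested strain.

Follow washed cells for 72 hours in defined medium with sorbitol as the only carbohydrate, including parent and unsupplemented controls. Next, divide each strain's broth growth curve area with sorbitol by its area without. Mutant values reproducibly above one suggest residual use, and values below one indicate inhibition. If needed, titrate toward a dose that benefits the parent and spares the mutant. Confirm normal glucose growth and complementation.

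Then compete the strains with and without sorbitol, dividing final by initial mutant-to-parent ratios. The unsupplemented value should be near one. If inhibition persists, the estimate includes sensitivity and must not enter the cost model as purely nutritional benefit.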